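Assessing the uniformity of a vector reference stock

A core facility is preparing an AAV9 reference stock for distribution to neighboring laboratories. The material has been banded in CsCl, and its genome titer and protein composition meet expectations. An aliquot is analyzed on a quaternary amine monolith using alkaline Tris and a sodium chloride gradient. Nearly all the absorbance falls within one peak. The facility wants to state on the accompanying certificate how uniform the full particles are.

The conventional approach is to report the main peak's percentage area, but this counts any coeluting variant as normal product. Some full capsids carry the negatively charged VP1-unique region (VP1u) on their surface. They share the density and genome of other full capsids, and resolving them requires attention to magnesium, which governs selectivity as well as stability.

For AAV9, 2 mM MgCl₂ can suffice on a high-resolution monolith. For AAV8, the variant separates at 10 mM and is largely hidden without magnesium, while intermediate levels remain unverified. The concentration must therefore be established for each serotype and column.

1. Prepare starting buffers containing 20 mM Tris-HCl at pH 9.0, 1% sucrose, 0.001% poloxamer 188, and 2, 5, or 10 mM MgCl₂. Make a matching eluent for each with 1 M NaCl added.
2. Lower the sample's conductivity by diluting it in starting buffer without magnesium. Use the complete buffer for equilibration and washing.
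3. For each condition, apply a linear gradient to about 250 mM NaCl and then strip. Empty capsids precede the main full peak, and the variant follows it.
4. Select the condition that best separates the late peak, and report that peak separately. Set its limits by retention, since it may hold both empty and full particles. Omit it from any purified pool.
5. Neutralize fractions promptly, as prolonged alkaline storage increases the retention of normal capsids. Reinject them to verify unchanged elution conductivity.
6. Probe intact particles with a VP1u antibody, including capsids heated at 60°C for 15 minutes as a positive control.
7. Measure transduction at several matched genome doses.

The certificate should not label the late peak as deamidated on retention alone, because these particles differ mainly in VP1u exposure. Nor should it claim reduced activity without measurement. That link is tentative for AAV8 and has not been shown for AAV9.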